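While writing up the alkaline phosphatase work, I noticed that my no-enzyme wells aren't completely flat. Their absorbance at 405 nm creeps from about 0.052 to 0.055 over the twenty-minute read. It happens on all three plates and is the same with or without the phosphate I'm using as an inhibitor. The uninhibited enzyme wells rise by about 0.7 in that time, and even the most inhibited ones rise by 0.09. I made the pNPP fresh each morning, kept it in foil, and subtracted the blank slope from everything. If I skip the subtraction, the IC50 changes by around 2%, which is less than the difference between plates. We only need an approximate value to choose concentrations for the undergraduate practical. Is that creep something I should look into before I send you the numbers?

No, go ahead and send the numbers. A rise of 0.003 over twenty minutes is consistent with the slow spontaneous hydrolysis of pNPP in alkaline buffer, which happens even when it is fresh and kept dark. It amounts to about 0.4% of your uninhibited signal and 3% of your most inhibited signal, and since it doesn't vary with phosphate, subtracting the blank slope is the right correction. A 2% change in IC50 won't affect the concentrations we choose.

For the write-up, "Rates were corrected by subtracting the no-enzyme blank slope" covers it. Please include the pNPP concentration, buffer and pH with the IC50. Phosphate is a competitive inhibitor, so we'll want the same conditions in the practical for your value to carry over.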